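Finding equal stress transcripts in cold-digested and warm-digested tissue, a hasty reader would call them native. But cells turn on heat shock genes even during dissociation on ice, so both sequencing samples can carry a response to the procedure.

Intestinal organoids can mislead too. Given a little interferon gamma immediately after fragmentation, fewer establish, and the dose looks toxic. After recovery they tolerate it, for unknown reasons. In each case, a consequence of taking tissue apart gets recorded as a natural property of its cells.

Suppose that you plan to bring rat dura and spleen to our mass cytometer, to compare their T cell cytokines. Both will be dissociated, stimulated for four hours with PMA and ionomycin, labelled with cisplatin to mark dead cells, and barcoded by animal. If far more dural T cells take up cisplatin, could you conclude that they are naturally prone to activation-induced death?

These cells would meet their stimulus while still reacting to isolation, so their fate could reflect either. Your suspension resembles the fresh organoid fragments, and your stimulants the interferon. Like the cold digest, the spleen offers no unhandled baseline. Natural susceptibility could be overstated, and an unstimulated suspension wouldn't expose the error if death requires both insults.

Organoids are helped by waiting, whereas mouse dura reportedly gives better viability when stimulation precedes digestion. The evidence is slight, and for rat we can only suspect the same. We ask you to run both orders on matched duras. For the reversed arm, incubate whole tissue with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C, then digest for 30 minutes. Count live CD4+ cells too, since disintegrated cells escape cisplatin. If survival improves and cytokines remain detectable, use that order for the study.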